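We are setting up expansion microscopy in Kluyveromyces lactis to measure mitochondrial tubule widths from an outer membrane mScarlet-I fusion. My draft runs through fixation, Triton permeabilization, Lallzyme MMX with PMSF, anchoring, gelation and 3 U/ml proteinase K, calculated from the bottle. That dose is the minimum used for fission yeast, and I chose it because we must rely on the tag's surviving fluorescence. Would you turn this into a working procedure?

The most important change is to remove PMSF. In fission yeast, that combination produces unexpanded cells, deformed cells and cells that reach only two or three times their size instead of five. Lallzyme carries a weak protease, which probably does some of the necessary digestion when proteinase K is scarce. Your species may need a different balance, so set the two digestions together.

1. Assay your proteinase K by tyrosine release from casein and calculate doses from the result. Fresh enzyme can have only two thirds of its stated activity.

2. Fix a single batch for all comparisons, and reserve some cells as a reference for starting brightness.

3. Go to wall removal without Triton. Early permeabilization can cost an mScarlet-I fusion roughly a third of its light, though your fusion's loss may differ.

4. Incubate with inhibitor-free Lallzyme for two hours at 30°C. Establish the concentration for your lot, with 10 and 100 mg/ml as candidates.

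5. Anchor and embed as planned, making several gels from each wall treatment.

6. Digest for 30 minutes at 37°C in buffer containing 0.2% Triton. Give each wall treatment both 3 U/ml proteinase K and a higher dose.

7. Expand the gels and measure the cells themselves. Reject conditions with distorted cells or mixed expansion factors, however bright they look, since their tubule widths will mislead you. Compare retained fluorescence among the rest.

8. With digestion settled, add 0.05% fresh glutathione during gelation. The benefit is small and varies between runs. Higher amounts soften the gel without improving signal, and at 0.4% it will not set.

9. Repeat the proteinase K titration whenever you change the species, wall enzyme or lot.

Collect your mitochondrial widths with the brightest condition that passes step 7, and write that pair of enzyme doses into the procedure.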